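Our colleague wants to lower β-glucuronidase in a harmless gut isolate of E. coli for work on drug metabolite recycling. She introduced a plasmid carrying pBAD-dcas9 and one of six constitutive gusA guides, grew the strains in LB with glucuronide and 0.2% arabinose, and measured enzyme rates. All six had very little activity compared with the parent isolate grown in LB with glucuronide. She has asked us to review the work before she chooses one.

These readings cannot yet show that any guide works. Arabinose at 0.2% can hold GusA down on its own, probably through catabolite repression, and only the guide strains received it. Adding it to the reference would expose that effect but leave too little activity for ranking guides.

She should make growth without arabinose her standard condition. Uninduced pBAD can provide enough dCas9 for knockdown of around 100-fold, even when the protein is faint on a Western blot. Whether her isolate leaks enough is unknown, so she should begin with this pilot.

1. Choose a few guides targeting the non-template strand within about 500 bases of the start codon. Include a no-guide plasmid control and, if available, a gusA deletion.
2. Dilute overnight cultures 1:50 in selective LB with 1 mM p-nitrophenyl glucuronide (pNPG) and no added sugar. Avoid 2–5 mM pNPG, which slows growth. Prepare another no-guide culture lacking pNPG, and grow everything for three hours at 37°C.
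3. Wash away the yellow product, measure OD600, and permeabilize with SDS and chloroform. This removes the influence of uptake, which matters because the guides also silence the downstream transporter.
4. Add 20 µL of cells to 80 µL of 1.25 mM pNPG in 20 mM HEPES and 150 mM NaCl, pH 7.5. Follow absorbance at 405 nm every minute at 37°C.
5. Calculate units as 1000 × linear slope per minute / (0.02 mL × OD600). Divide the induced control's units by each guide's units for fold knockdown.
6. Confirm that pNPG lifts the control about 100-fold and that good guides return it close to baseline. If so, compare all six under these conditions.

If every guide proves weak, she can increase arabinose from very low concentrations, keeping only doses that spare control activity. Expressing dCas9 from the glucuronide-responsive gusA promoter is another option.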